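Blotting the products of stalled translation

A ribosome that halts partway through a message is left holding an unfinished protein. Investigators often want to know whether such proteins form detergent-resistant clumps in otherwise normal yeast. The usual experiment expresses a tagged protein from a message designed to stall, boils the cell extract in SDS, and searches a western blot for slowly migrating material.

Choose a carrier that remains abundant without lysines. Lysine removal hinders Ltn1-mediated degradation and favours aggregation-promoting CAT tails, but this alone is insufficient. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, can be tailed without showing aggregates in plain extracts. Instead, use HA-tagged Protein A ZZ, with arginine replacing every lysine, stalled at a hammerhead ribozyme's cleavage site. First check that stop-codon versions with and without lysines accumulate similarly. Then score the slow aggregate smear separately from the near-monomer tails. Keep this carrier and trigger together, since their individual contributions are unknown.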